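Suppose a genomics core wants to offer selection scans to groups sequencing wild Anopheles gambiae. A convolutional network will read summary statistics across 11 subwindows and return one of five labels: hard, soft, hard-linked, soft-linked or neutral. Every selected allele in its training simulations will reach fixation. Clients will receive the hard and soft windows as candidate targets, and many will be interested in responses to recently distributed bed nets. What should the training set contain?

Start from how the samples arise. A favored allele climbs in frequency over generations, and mosquitoes can be collected at any point in that climb. A selected window therefore has three attributes: hard or soft origin, central or flanking target, and fixed or unfixed allele. Including neutrality gives 2 × 2 × 2 + 1 = 9 classes.

The proposed network covers five and must force everything else into them. On simulated Anopheles data, most centered partial hard sweeps end up labeled linked, and few soft. It follows that the client report would omit real targets.

To supply the missing cases, simulate 2,000 replicates per class under the client population's history. Stop partial sweeps at frequencies between 0.20 and 0.99, placing the target centrally or, for linked classes, in a random flanking subwindow. This recovers most partial hard sweeps with little loss elsewhere.

Since laboratories have not all obtained the same outcome, make verification part of the build. Challenge the five-class network with a few hundred centered hard sweeps at each of 0.3, 0.6 and 0.9, alongside neutral and fixed controls. If it often errs, train all nine, and deploy that version once held-out detection rises with the controls largely unaffected.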